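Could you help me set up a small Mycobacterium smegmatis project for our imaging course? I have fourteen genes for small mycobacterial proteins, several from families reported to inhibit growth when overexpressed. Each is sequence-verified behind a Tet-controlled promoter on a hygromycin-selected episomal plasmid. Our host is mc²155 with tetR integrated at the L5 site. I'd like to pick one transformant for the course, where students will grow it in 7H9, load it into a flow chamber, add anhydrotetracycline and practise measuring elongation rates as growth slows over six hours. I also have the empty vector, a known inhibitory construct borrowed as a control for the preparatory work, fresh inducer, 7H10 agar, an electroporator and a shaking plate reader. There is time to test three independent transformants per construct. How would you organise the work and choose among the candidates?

You need only one dependable strain, so a straightforward induction screen should serve. The main worry with inhibitory genes is that expression during transformation kills the useful clones and leaves mutants behind. Your host already makes TetR, however, so incoming plasmids should be repressed on arrival. Some leak from a multicopy plasmid is possible, but losing one or two very toxic candidates out of fourteen costs you little, and poor uninduced growth or disagreement among three transformants will expose troublesome constructs. Failed induction would show in the borrowed control, and toxicity of anhydrotetracycline itself in the empty vector.

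What the plate reader cannot establish is that individual cells elongate more slowly within your session. Six hours is only about two doublings. A protein that blocks division or causes late lysis could give an impressive overnight curve while cells extend almost normally throughout the class, and clumping can also distort optical density. I cannot tell which of your genes might behave this way, but it makes early onset a better guide than final inhibition.

Electroporate all fourteen constructs and both controls, select on 7H10 with hygromycin and no inducer, and freeze stocks of three transformants each. Grow them in your usual 7H9 with detergent and hygromycin, then split exponential cultures into induced and uninduced wells, which fills one 96-well plate. Shortlist two or three constructs whose transformants agree, grow like the empty vector without inducer and slow earliest with it. Rehearse one transformant of each in the actual flow chamber, recording a baseline and then six hours of induction under the course illumination. Choose the one in which most cells clearly slow while remaining intact and easy to outline, and start the class cultures from its frozen stock.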